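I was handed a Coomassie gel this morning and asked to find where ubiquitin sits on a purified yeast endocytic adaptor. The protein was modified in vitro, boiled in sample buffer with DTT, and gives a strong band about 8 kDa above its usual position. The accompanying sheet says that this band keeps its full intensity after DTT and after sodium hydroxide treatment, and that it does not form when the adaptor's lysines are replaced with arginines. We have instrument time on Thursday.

Do I need to ask for a fresh sample? That would depend on the linkage. DTT cleaves ubiquitin from cysteine, and boiling or a night at pH 8 can remove some from serine or threonine. Abundant conjugates of those kinds can still be identified after an in-gel digest without thiols, but with scarce material I would denature in SDS at room temperature and check survival using a charged E2 and its active-site serine mutant.

This band, though, withstands both DTT and hydroxide, which would cleave thioesters and oxyesters, and its formation needs lysine. I am dealing with an isopeptide bond, which tolerates routine handling. The gel I have will do.

I will excise the band, reduce it and alkylate with chloroacetamide, since iodoacetamide can mimic the diglycine remnant. After overnight trypsin in 50 mM ammonium bicarbonate, I will run LC-MS/MS and search for 114.0429 Da on lysine, allowing missed cleavages. I will report sites with an accurate precursor mass and fragments that pin down the residue.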